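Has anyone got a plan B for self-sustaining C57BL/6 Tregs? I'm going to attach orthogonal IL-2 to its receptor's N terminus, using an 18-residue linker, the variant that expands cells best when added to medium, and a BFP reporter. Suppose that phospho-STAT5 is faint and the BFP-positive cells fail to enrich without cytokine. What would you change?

Look at how you picked the ligand: it won as an occasional addition, and you are making it a permanent fixture. An ever-present, tight-binding partner probably drives its receptor into degradation soon after synthesis, although the cause isn't settled. Your best expander could then be your worst fusion, and the faint staining would tempt you to raise affinity further or give up.

I'd bring back the selective variants you rejected as too weak. Once tethered, one of those can maintain signaling where the favorite scarcely beats starvation. Only a little is known about which affinities work, so test a range, and vary the linker at the same time. Use 15–26 residues, trying both glycine-serine and CD25-derived types, since a weak ligand can prefer the latter. Run fed and starved controls, score each pairing by its day-five BFP-positive fraction over its day-one fraction, and verify the best with Bcl-2 and dye dilution.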